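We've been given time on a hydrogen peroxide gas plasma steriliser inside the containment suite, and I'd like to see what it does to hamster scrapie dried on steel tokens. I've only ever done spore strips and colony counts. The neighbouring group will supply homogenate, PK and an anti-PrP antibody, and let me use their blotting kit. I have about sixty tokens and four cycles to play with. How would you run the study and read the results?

I'd run three identical cycles as independent repeats, keep the fourth for a failure or a longer programme, and compare PrP remaining on treated and untreated tokens. Unlike colony counts, a western covers only about two logs, and it measures protein rather than infectivity.

Spend twelve tokens on a recovery pilot before using any cycles, covering scrapie and normal brain, each with and without PK. Dry 10 µL of 10% homogenate on each overnight. Cover with a small volume of detergent lysis buffer, digest with 50 µg/mL PK for an hour at 37 °C, and stop with 2 mM Pefabloc. Add concentrated sample buffer and heat for ten minutes at 95–100 °C with the token still inside. Compare with the same amount of liquid homogenate. Check that the antibody binds the hamster PrP core, as 3F4 does.

You want consistent bands from the scrapie tokens. PK shifts liquid scrapie homogenate from about 25–35 to 19–30 kDa, but PrP digested on steel can survive as weaker, unshifted bands. Your strain may or may not do this, so read both regions. Count either pattern as resistant PrP, provided normal brain tokens give a clear signal without PK and none with it. If they don't clear, adjust the PK until they do.

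Then allow twelve tokens per cycle: four treated and four untreated for PK digestion, one of each without PK, and two with normal brain, left untreated and processed with and without PK. Dry them thoroughly and use Tyvek pouches, since moisture and paper can abort the cycle. Include a compatible spore indicator, and agree loading with your safety officer because the chamber pulls a vacuum.

On each blot, run threefold dilutions of untreated extract and read the treated lanes against them, avoiding saturation. If the hundredfold region is your last visible standard, a blank supports roughly two logs less recoverable signal. Loss only with PK suggests the protein has become protease sensitive. Loss in both suggests degradation, epitope damage or fixation to the steel, so try a second antibody against another epitope and look for material stuck in the wells.

Don't be surprised by little change, as performance varies considerably with machine and cycle. If the signal disappears, RT-QuIC on tokens is the next step, though an infectivity claim needs bioassay. Treat every token as infectious afterwards.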